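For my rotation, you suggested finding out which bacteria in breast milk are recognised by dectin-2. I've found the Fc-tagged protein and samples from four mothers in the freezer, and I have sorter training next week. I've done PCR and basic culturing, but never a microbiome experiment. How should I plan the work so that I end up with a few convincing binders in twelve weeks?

I'd culture the milk first and screen isolates by flow cytometry. Milk has few bacteria and much debris, which makes sorting and sequencing tricky, whereas isolates suit your skills.

1. In weeks 1 and 2, confirm that consent covers this work and establish staining. Start with 5 µg/ml dectin-2-Fc for 30 to 60 minutes in Tris-buffered saline with 2 mM calcium chloride and 1% BSA, then add fluorescent anti-Fc. Keep calcium in the washes, and use Candida albicans or zymosan as a positive control.

2. In weeks 2 to 4, thaw one aliquot per mother, spin 1 ml at 10,000 g for ten minutes and discard the fat. Plate the pellet on blood agar aerobically and anaerobically, and on MRS with cysteine anaerobically. If little grows, try broth enrichment or fresh milk.

3. In weeks 5 to 8, bank and screen 40 to 60 varied colonies, identifying them by 16S PCR and Sanger sequencing. Always include an irrelevant Fc protein, because protein A on Staphylococcus aureus binds the tag.

4. In weeks 9 to 11, confirm your best three to five in three independent cultures, showing that EDTA and mannan each block binding. That leaves a week for writing.

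Do take the sorter training. If the screen finds nothing, sorting stained enrichment cultures onto agar can recover rarer binders.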